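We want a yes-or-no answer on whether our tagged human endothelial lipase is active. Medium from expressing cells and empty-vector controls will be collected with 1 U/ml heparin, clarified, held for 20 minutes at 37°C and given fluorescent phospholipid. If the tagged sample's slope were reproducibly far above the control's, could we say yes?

An unstable protein is being kept warm before measurement, so some will be lost on the way. Such continuing reactions can mislead, as when stored sediment keeps respiring despite poison and inflates carbon dioxide readings. Your heparin dose shortens the lipase's usual half-life from about 25 minutes to 15, even though it blocks the inhibitor ANGPTL3. Without a time-matched heparin baseline, that can resemble inhibition.

But this error matters when you interpret how low a signal is. Decay can only remove lipase activity, and you are supposing a clear positive over an identically handled control.

So yes, you could. Run the assay as planned, compare blank-subtracted slopes, and report that the tagged enzyme is active.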